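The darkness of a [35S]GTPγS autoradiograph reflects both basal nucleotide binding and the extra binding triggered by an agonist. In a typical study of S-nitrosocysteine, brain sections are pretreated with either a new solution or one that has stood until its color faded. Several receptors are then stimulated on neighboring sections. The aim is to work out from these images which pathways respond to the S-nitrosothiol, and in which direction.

Write each agonist signal as basal binding plus a receptor response. Subtracting the matching basal value isolates that response, even when treatment shifts the baseline.

A fresh solution gives the untreated response plus a donor effect, D. An old solution gives the untreated response plus the effect of its remaining contents, P. Subtracting old from fresh yields D − P, so one comparison leaves two unknowns.

Setting P to zero is unsafe. Two days in air and light can make S-nitrosocysteine erase almost the entire response, although fresh donor enhances muscarinic signaling. A strongly negative P can make D − P positive even when D is negative.

Untreated sections supply the missing measurement. Subtract their response from each treatment's response to obtain D and P separately, and check pH-matched vehicle too. Accept the old solution only if P is negligible across receptors, including adenosine A1. Measure this yourself, since the evidence is qualitative and covers one aging condition.

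Finally, D should vanish with 1 mM dithiothreitol during labeling and recur with another fresh S-nitrosothiol, but not with nitroprusside or 8-bromo-cGMP. This supports S-nitrosylation while leaving S-thiolation open.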